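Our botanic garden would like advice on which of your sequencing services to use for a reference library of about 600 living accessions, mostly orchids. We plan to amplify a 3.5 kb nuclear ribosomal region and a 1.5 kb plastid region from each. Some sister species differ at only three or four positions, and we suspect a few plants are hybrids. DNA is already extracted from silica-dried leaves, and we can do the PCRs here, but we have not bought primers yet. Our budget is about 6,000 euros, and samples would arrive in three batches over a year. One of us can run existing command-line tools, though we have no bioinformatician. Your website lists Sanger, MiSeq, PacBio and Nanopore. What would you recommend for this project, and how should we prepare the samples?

I would use PacBio HiFi, with one pooled library per batch. It reads both amplicons end to end, accurately enough to resolve three or four differences and separate a hybrid's parental ribosomal copies. Sanger needs several reads per amplicon and struggles with mixtures, while MiSeq cannot link distant variants.

Ask us to quote for three libraries on shared runs, including demultiplexing, and reserve about 2,000 euros for primers, PCR and repeats. If that exceeds your budget, combine batches or choose Nanopore, which gives excellent consensuses but makes rare variants harder to call.

Test untagged primers on a dozen diverse accessions first, choosing plant-specific ribosomal primers to avoid orchid fungi. Then order 16 forward and 16 reverse barcoded primers per locus, giving 256 combinations to reuse each batch. Use a high-fidelity polymerase and about 25 to 30 cycles, staying low to limit chimeras. If amplification fails, dilute the DNA tenfold, or try 3% DMSO for the ribosomal region.

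Check products on a gel, pool each locus separately in roughly equal amounts, and bead-clean. Aim to send about 1 microgram per pool with a barcode sheet, including blanks and a few replicates.

Request at least 200 reads per amplicon and cluster them with pbaa, since a single consensus hides hybrids. Confirm candidates with a low-copy nuclear gene, because ribosomal copies can homogenise.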